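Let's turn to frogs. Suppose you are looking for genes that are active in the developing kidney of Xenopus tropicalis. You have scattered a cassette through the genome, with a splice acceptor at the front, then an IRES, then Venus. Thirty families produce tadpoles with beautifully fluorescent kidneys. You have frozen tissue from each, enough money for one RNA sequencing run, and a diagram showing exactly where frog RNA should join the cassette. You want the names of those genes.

Which part of that cassette has to be in the RNA? Only the Venus coding sequence is guaranteed by the glow. The spliceosome can pass over your acceptor, choose a cryptic one a few bases before Venus, and throw away everything between. Search at the junction you drew and you miss all those messages. We have too few examples to say how common this is, and splice scores won't settle it, so you look.

Order long paired reads and keep the pools small, because you need reads that cross a junction with enough frog sequence to map. Take the opening bases of Venus, enough to be absent from the genome, and search in both directions. Keep pairs whose mate also matches Venus, watching out for related fluorescent markers. Now move upstream, base by base. Where the cassette stops matching, cut, and map what is left.

Finally, ask whether that point follows an AG in the cassette and meets a frog splice donor. If so, confirm the insertion's position and direction by flanking PCR.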